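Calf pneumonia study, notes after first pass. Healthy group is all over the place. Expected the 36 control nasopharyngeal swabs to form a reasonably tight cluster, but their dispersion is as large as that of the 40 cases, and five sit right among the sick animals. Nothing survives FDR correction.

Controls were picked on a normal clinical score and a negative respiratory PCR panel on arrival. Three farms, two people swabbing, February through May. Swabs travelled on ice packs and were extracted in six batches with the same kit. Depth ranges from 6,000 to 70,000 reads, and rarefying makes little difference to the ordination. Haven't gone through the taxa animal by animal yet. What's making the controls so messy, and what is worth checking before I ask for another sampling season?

My best bet is that the controls aren't one healthy population. A normal score and negative panel on arrival don't exclude incubating or subclinical pneumonia, and calf nasopharyngeal communities vary widely with farm, age and recent transport anyway.

First I'll pull treatment records for the following month, plus any prior antibiotics, and look at the taxa in those five. Dominance by Mycoplasma, Mannheimia, Pasteurella or Histophilus followed by illness would suggest early disease, though carriage alone wouldn't. Any exclusion rule has to be clinical and apply to all 36, with results reported both ways.

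Next I'll colour the ordination by farm, month, swabber and extraction batch, and check each against case status. Farm or month effects call for adjustment. Batch effects with reagent taxa in low-yield swabs suggest contamination, so I'd check any blanks and run decontam. Pseudomonas or Psychrobacter rising with transit time would implicate shipping. Depth looks unimportant, given the rarefying result.

Then I'll rerun PERMANOVA with permutations within farm, alongside betadisper, and test only genera present in at least 10 to 20% of calves, with farm as a covariate, to ease the FDR burden.

If nothing explains the spread, it's probably real and I'm underpowered. That would justify another season, sized on this variance, with controls matched by farm, age and date, and confirmed by lung ultrasound and follow-up.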